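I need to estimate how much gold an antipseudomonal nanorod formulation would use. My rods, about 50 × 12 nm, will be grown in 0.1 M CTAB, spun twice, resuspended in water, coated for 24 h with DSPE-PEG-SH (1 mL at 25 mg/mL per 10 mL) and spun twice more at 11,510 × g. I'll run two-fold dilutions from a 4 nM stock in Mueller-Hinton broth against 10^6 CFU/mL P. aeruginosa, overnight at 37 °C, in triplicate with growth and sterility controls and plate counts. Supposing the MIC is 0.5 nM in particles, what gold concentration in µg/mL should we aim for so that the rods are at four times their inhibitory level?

The conversion rests on the mass of one rod. A 50 × 12 nm cylinder has a volume of about 5,650 nm³, which at 19.3 g/cm³ is 1.1 × 10⁻¹⁶ g. Each nanomolar of particles therefore represents about 66 µg/mL gold.

Multiplying the MIC only makes sense if the rods cause the inhibition, and your treated wells also receive residual CTAB and coating lipid that the growth control lacks. If each spin leaves roughly 5% of the liquid, four spins take 0.1 M CTAB below 1 µM, before the eightfold dilution to the MIC. Bound CTAB escapes that washing, but even a full bilayer, at roughly 10,000 molecules per rod, would supply only about 5 µM, or 2 µg/mL, at 0.5 nM. The thiol coating should displace much of it. P. aeruginosa generally needs tens to hundreds of µg/mL in broth, so CTAB is unlikely to explain this MIC. Free DSPE-PEG-SH should fall to around 1 µg/mL in that well, and it is not an appreciable antibacterial at such levels.

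The other question is whether an error in the stock concentration cancels. It does when you take four times the MIC from the same stock, but it does not when you convert to gold mass. A 10% error in diameter changes the mass per rod by about 20%. That is tolerable for budgeting and smaller than your twofold dilution step, and an elemental gold measurement on the stock would tighten it.

Aim for 2 nM particles, which is about 130 µg/mL gold, against an MIC of about 33 µg/mL. Rounded rod ends would bring the target nearer 120 µg/mL. This is a one-in-two dilution of your stock and uses roughly 1.3 mg of gold per 10 mL, excluding coating mass and preparation losses.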